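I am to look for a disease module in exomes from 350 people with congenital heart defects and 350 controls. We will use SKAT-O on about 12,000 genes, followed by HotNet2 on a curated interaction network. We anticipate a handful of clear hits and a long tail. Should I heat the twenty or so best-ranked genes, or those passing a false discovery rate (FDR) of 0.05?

Either way, I am deciding who gets examined at all. If entry depends on looking like a textbook positive, the errors will pile up among real cases with untidy evidence. I remember that people who track molecular motors by attached beads lose many working rotors when they accept only neat circles.

My untidy tracks would be causal genes in that tail. The 0.05 rule would drop them, and I might report that the clear hits have no partners in disease. With under 20 genes, the program might not even run.

So I favour the ranked list. Its length has to come from what is known about HotNet2, which selects among heated genes and passes too little heat to rescue others. Going to 50 or 100 risks precision below half, and a local FDR inflection is too unstable to guide me. I will first count network genes at FDR < 0.5 and keep them all if there are at least 20. More likely there will be fewer, and I will take the top 20, significant or not. They get −log p, and everything else gets zero.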